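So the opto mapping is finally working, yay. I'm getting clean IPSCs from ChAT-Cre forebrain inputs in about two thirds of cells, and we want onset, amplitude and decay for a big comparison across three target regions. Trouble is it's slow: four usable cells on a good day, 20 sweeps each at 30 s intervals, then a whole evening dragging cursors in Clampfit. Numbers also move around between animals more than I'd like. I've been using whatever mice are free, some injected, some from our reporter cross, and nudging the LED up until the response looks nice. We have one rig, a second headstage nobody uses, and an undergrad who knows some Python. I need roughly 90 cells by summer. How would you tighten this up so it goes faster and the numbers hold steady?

Fix the expression method and light first, since both are probably inflating your scatter.

1. Use injected mice only, with one virus lot, volume, age range and expression time, say four weeks. The cross also labels local ChAT neurons, so analyse those data separately. It can give later onsets too, probably because lower expression brings axons to threshold later. A steady delay adds no sweep-to-sweep jitter, so tight onsets don't make latencies safe to pool. Split your existing onsets by method to see whether this applies in your pathway.
2. Run a power series in a few cells, then fix one measured power on the plateau, with a 1 to 2 ms pulse. Nudging the LED changes both amplitude and onset.
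3. Try ten sweeps, which saves five minutes per cell. Check this by comparing ten against twenty in existing recordings. Keep the 30 s interval, as these responses can run down.
4. Have the undergrad use pyABF to extract onset, peak, weighted decay and series resistance, with a plot per cell. Validate against twenty hand-scored cells, and reject series resistance above 25 megohms or drift over 20%.
5. Patch neighbouring pairs with the second headstage if you have a spare manipulator and channel. Drop it if it isn't paying off within a week.
6. Sample all three regions per mouse in rotating order, log nonresponders, and include mouse as a random effect.

Before scaling up, test nicotinic blockers in each region, since ChAT inputs can produce both direct and disynaptic IPSCs. At four responders a day, you need 23 good days, so book about 35.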